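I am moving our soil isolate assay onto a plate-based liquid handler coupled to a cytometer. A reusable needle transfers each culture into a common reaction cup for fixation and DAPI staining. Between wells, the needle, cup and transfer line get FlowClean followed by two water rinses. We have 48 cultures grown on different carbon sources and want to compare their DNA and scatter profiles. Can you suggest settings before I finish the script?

A DAPI profile reflects whatever touched the cells during staining, including leftover cleaner. With two rinses, FlowClean at 10% or full strength can shift profiles and mimic a carbon-source effect, while full strength clears scarcely more cells than water.

Fill the reservoir with 1% cleaner, made from 10 mL FlowClean and 990 mL ultrapure water. Script a whole-path wash and two ultrapure rinses after every well. Around 1–4% of each culture will probably still reach the next. Your hardware may differ, so include blank wells and manually prepared controls.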